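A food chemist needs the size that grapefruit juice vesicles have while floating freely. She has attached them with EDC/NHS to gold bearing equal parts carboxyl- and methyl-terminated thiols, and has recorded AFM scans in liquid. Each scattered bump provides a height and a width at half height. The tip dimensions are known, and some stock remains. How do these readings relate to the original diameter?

The methyl half of that monolayer stands out, because hydrophobic contact, together with direct amide anchoring, probably pulls membranes flat. Follow a vesicle through the three events that produce a bump.

First, it must attach and survive. If n(d) is the stock's distribution of diameters and p(d) is the probability of intact capture, the scan samples n(d)p(d), plus any fragments.

Second, it flattens to height H and diameter D. If it keeps its volume as an ellipsoid, πd³/6 = πD²H/6, so d = (D²H)^(1/3).

Third, a tip of radius r and half-angle θ broadens it to width W. For a rounded particle much taller than r, contact at half height lies on the tip's flank. Projecting perpendicular to that flank gives (W/2) cos θ + r sin θ ≈ D/2 + r, so D ≈ W cos θ − 2r(1 − sin θ).

Only the last two events can be inverted. Neither formula contains p(d), and losses at attachment may leave diameters about half their proper value. The remedy must therefore be a better surface.

Incubate freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% aqueous glutaraldehyde, then about 15 µL of vesicles in amine-free buffer. Allow 30 minutes each, rinsing thoroughly between and afterward with PBS at pH 7.2. Scan about 100 particles under PBS within a day, in tapping mode near 0.1 N/m, and apply both formulas.

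Now test the assumptions. Size-dependent flattening gives H/D a negative slope against d, whereas mean H/D can be flattered by round fragments. Poor survival gives sparse fields lacking large vesicles, and aggregation gives excessive widths at normal heights. Mica's advantage rests on slim evidence from exosomes, so let electron microscopy of the juice preparation decide between surfaces. Any reported shape describes attached vesicles only.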